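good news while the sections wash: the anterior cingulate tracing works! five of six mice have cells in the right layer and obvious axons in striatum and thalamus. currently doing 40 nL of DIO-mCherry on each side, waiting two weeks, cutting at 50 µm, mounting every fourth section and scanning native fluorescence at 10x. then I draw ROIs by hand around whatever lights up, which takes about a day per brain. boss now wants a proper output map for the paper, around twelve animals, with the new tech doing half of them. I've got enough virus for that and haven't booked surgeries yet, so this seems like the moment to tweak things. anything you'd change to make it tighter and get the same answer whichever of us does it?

Nice result! The main thing I'd change is to replace drawing around whatever lights up with fixed atlas regions, so you both measure the same places, including the empty ones.

1. Inject one side only. Bilateral injections mix ipsilateral and crossed projections. Keep 40 nL, with one virus lot and fixed coordinates.
2. Allow three to four weeks, the same for everyone, to fill distant axons. Labeling that shows striatum and thalamus clearly can still miss sparse outputs, so test anti-RFP on spare sections, and adopt it throughout if it reveals more targets.
3. Keep your sectioning, add DAPI and lock the scan settings. Save the other series.
4. Register to the Allen atlas with ABBA and measure axon coverage using one QuPath classifier. Report each region's coverage and share of total labeling, which helps offset injection size.
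5. Write down injection-site exclusion criteria now. At five hits in six, book about fifteen mice to get twelve.
6. Balance sexes and batches between you, and do the first surgeries together.

Before booking, both run the same two pilot brains through the analysis independently and settle any disagreements in a written protocol. Also check key targets at 40x, especially striatum, where passing bundles can inflate coverage. If the paper needs to claim terminals, add a few mice with a Cre-dependent synaptophysin reporter.

Report empty regions as "not detected." If an absence matters to your argument, add a few larger injections still confined to cingulate, and search that target at 40x even if no tract visibly reaches it.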